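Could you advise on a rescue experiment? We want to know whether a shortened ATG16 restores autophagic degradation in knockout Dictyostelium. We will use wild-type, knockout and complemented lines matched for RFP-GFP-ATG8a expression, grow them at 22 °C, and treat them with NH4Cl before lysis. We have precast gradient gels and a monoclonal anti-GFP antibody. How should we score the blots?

Most people would worry first about unequal reporter levels, but your lines will be matched for that.

I'd think harder about letting one visible sign represent the whole process. If that sign takes an additional event to appear, you can have plenty of activity and a score of nothing. Trout vaccines offer an example: side effects are graded mainly by abdominal adhesions, so fish with abnormal pigment or fluid but no adhesions pass as unaffected.

Your equivalent of the adhesion score would be the customary free GFP band at 27 kDa, which requires GFP to part from RFP as well as ATG8a. Without that separation, all three lines would look inactive and you would miss a successful rescue.

In NH4Cl-treated Dictyostelium, autophagy can indeed leave RFP-GFP in one piece, near 54 kDa, with free GFP undetectable. Give two 2-hour treatments of 100 mM NH4Cl, include untreated controls, and retain 20–100 kDa. The pattern is known from only one construct, so check that your 54 kDa band binds anti-RFP too and is reduced in the knockout. From background-subtracted anti-GFP signals, calculate RFP-GFP / (RFP-GFP + the 70 kDa reporter). Rescue should move this fraction from the knockout's value toward the wild type's.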